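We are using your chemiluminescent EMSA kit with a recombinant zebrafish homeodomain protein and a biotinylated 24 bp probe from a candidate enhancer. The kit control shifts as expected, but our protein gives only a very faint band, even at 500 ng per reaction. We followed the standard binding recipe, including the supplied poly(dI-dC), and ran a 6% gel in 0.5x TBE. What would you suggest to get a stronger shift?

The poly(dI-dC) is the most likely cause. Its minor groove resembles that of AT-rich DNA, so it can compete strongly for homeodomains. Run reactions with none, 50 ng, 250 ng and your current amount, keeping the probe at about 20 fmol per 20 µL. If the shift strengthens, use the lowest amount that gives clean lanes, or substitute poly(dG-dC). Then titrate the protein from 10 to 200 ng, since 500 ng should be ample.

If that changes little, include a probe with a known site for your protein. A strong shift there points to a weak or poorly annealed enhancer probe, so reanneal it and check that the motif has at least 6 bp on either side. The site may also need a partner, as Hox proteins often need Pbx or Meis.

If both probes shift poorly, suspect inactive protein, which the kit control does not test. Try a fresh aliquot with 1 mM DTT, 5% glycerol, 0.05% NP-40 and 0.1 mg/mL BSA. Signal in the wells suggests aggregation, whereas a smear below the band suggests dissociation during the run. For the latter, use a shorter run at 4 °C in 0.25x TBE.

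Once the band is strong, confirm specificity by comparing unlabeled wild-type and motif-mutant competitors at 10 to 100-fold excess.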